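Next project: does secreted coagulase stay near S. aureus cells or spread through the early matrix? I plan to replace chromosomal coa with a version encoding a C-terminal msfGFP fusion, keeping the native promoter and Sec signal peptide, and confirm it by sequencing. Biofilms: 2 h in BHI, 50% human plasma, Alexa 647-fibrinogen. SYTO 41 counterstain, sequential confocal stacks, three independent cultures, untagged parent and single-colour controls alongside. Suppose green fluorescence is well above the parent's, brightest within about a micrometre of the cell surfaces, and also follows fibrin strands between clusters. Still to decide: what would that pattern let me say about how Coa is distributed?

Let's follow one Coa molecule. It passes through Sec unfolded, folds outside the membrane and meets plasma rich in prothrombin and fibrinogen. Its msfGFP tolerates that route and lights up over roughly tens of minutes, so we miss the newest molecules. That delay would mostly dim the signal near the cells, so it cannot explain the bright zone there.

Could a protease cut the tag off along the way? To mislead us, released GFP would have to supply much of the patterned signal. But free monomeric GFP has no particular affinity for fibrin or cell walls, and would diffuse micrometres in under a second, giving a haze. Our signal follows strands and hugs cells, as Coa's binding would predict. Young cultures in plasma full of protease inhibitors also make extensive cleavage unlikely. An anti-GFP blot could confirm this, while the parent and single-colour controls already cover autofluorescence and bleed-through.

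So we can say that at 2 h, under these conditions, Coa is most concentrated at or near the bacterial surface and is also associated with fibrin between clusters. It is locally enriched without being confined there. Brightness reports concentration, so we would need to integrate over volume before saying where most of the total Coa lies.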